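In species distribution models built on consensus land cover, reading a falling response curve as habitat avoidance or edge preference is unsafe. Consensus scores reflect agreement among source maps as well as actual cover, so a low score can mean either little cover or disagreement.

For invasive herbs and shrubs in Southeast Asia, predicted suitability mostly falls as influential class scores rise, across forest, herbaceous and cultivated classes. Many highly suitable sites lie where no class scores high. Both patterns rest on inspecting curves and maps rather than on a statistical test.

Before interpreting such curves, take these steps:

1. Inspect the marginal response curves of influential classes, starting with those above 5% permutation importance. Note whether contrasting classes all decline.
2. Exclude open water and map each pixel's maximum class score.
3. Compare that map with predicted suitability, looking for suitable sites where the maximum is low. This is a workable screen that needs no new data, and it is judged by eye with no fixed cutoff.
4. If suitable sites concentrate there, report that suitability is high where land cover is uncertain or mixed, and do not infer habitat preference from the curves alone. Both maps come from the same layers, so their overlap does not prove classification error.

One possible explanation for the falling curves is that the models track classification uncertainty. Alternatively, weeds may really occupy, or be collected mostly in, disturbed mosaics where source maps also disagree. Dropping land cover could then discard real habitat signal. The steps above are useful under either explanation.

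If you need to decide whether to keep the layers, inspect a sample of low-maximum presence sites in finer imagery: uniform cover points to classification problems, while real mosaics fit either habitat preference or collection bias. For classification problems, the first thing to try is replacing land cover with quantitative measures of vegetation structure or function.

The pattern is known from MaxEnt with GBIF records and one 1 km consensus product. It does not extend to shrub responses to mixed forest, and vines are largely unrelated to land cover. Other regions, taxa, algorithms and products are untested, so assume neither its presence nor its absence there.

By default, map the maximum class score beside predicted suitability before inferring any habitat preference from consensus land cover.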